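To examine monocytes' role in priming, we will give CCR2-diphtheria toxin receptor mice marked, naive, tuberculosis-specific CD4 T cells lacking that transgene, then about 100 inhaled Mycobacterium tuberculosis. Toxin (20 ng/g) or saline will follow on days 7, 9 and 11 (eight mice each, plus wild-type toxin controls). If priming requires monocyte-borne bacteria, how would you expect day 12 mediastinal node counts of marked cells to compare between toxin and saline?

Toxin-treated mice should have fewer marked CD4 T cells in the mediastinal node on day 12 than saline-treated mice. The saline group should be starting to expand those cells, while counts in depleted mice should remain nearer the naive level.

The timing suits the question. After a low-dose aerosol, live bacteria usually reach the draining node at around days 8 to 11, and specific T cells begin responding shortly afterwards. Toxin on days 7, 9 and 11 covers that window, with repeat doses limiting monocyte replenishment. If those cells must carry the bacteria, removing them will reduce antigen delivery and delay priming. Day 12 is early in the expansion, so the size of the gap will depend on how far the controls have progressed, and residual monocytes may allow some response.

Activated T cells can express CCR2, which could make direct killing by toxin look like failed priming. Here, however, the marked cells lack the receptor transgene, so that explanation does not apply. The wild-type toxin group covers nonspecific toxicity and should resemble the saline group. Eight mice per group is reasonable for detecting a several-fold difference in absolute counts.

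Lower counts would support a requirement for CCR2-expressing cells in priming, as the hypothesis predicts. Culturing part of each node would link that result to transport, since depleted mice should also have fewer bacteria there.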